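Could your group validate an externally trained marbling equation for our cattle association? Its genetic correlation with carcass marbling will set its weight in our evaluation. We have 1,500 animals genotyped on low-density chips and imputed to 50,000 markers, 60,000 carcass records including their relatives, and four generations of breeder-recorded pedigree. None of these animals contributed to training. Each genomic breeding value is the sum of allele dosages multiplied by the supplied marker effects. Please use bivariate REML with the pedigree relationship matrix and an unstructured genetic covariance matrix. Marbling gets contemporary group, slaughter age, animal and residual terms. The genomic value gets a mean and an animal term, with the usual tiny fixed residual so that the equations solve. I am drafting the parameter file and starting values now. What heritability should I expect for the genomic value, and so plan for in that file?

A fixed weighted sum of allele dosages is perfectly additive, and no feedlot or season can alter it. With true genotypes and correct relationships, its heritability should therefore be essentially one, however poorly it predicts marbling. That is the reasoning behind the tiny residual.

Your model, however, recognises variation as genetic through resemblance among recorded relatives, and your values come from imputed genotypes. Imputation errors are partly shared within families, but the remainder does not pass from parent to offspring as the model expects. Breeder records also commonly contain some wrong parents, and a calf with the wrong recorded sire carries a value that does not track its supposed half-sibs. Both create variation that the pedigree cannot explain. Independence from the training set protects you against an overfitted validation, but does nothing about these errors, and nothing you describe establishes that they are negligible.

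Where would that variation go with the residual fixed near zero? It would be forced into the animal term, and you would obtain a heritability near one because you had imposed it. Discrepancies between relatives would be treated as large Mendelian sampling deviations, inflating the genetic variance of the genomic value without a matching rise in its covariance with marbling. The genetic correlation would probably be pulled downward, and the equation would receive the wrong weight. The run could converge normally, and 60,000 carcass records would not remove the bias.

Allowing a residual costs little by comparison. With reasonable family connections, 1,500 animals should support its estimation, and if the data are clean it will simply approach zero.

I would expect a high heritability that falls short of one, perhaps 0.75 to 0.95, though that range is a judgement without your error rates. Start at 0.9, assigning a tenth of the observed variance to the residual, and let REML estimate that residual. Before the run, check recorded parentage against the chip genotypes wherever both animals are typed, since a free residual cannot repair false links to the carcass records.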